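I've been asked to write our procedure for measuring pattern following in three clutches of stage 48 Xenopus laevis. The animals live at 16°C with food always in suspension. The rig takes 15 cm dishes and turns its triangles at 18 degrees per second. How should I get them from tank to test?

The obvious worry is that the pattern will outrun them, but 18 degrees per second is about their swimming speed.

What bothers me more is that I'm reading a sense through an action. If the action has conditions of its own, its absence is ambiguous. Heparin analysts meet this when they infer a blocking sulfate from an enzyme's failure to cut: fragments without it resist too, some probably because the enzyme also prefers a particular neighbouring sugar.

My uncut fragment would be a motionless tadpole. Well-fed ones reportedly often sit still, so testing straight from the tank would probably understate vision, and excluding them would shrink my sample.

I'll specify clean medium and no food from 24 hours before testing until it ends, for every clutch, with a meal straight afterward. Feeding throughout belongs to avoidance training only. Since the interval rests on experience, I'll pilot it, checking that most animals swim and remain healthy.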